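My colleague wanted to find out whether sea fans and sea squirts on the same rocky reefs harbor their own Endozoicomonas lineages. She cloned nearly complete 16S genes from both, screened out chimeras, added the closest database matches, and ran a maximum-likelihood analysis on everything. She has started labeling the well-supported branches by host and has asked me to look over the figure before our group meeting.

The labels are premature. Endozoicomonas can carry divergent 16S paralogs, so a supposed sea fan branch could be a gene copy that happened to be cloned more often from sea fans. Neither chimera screening nor bootstrapping would reveal this.

She should align her sequences with individual copies from complete genomes and locate recurring blocks that distinguish copies within strains. Those blocks let her classify both her clones and her database matches. She should then shelve ambiguous sequences and retain the commonest reference type. That may remove around a third of the data, so she needs to tally losses by host and give any substantial second type its own analysis.

Her reliance on one tree also worries me, because methods can conflict over about two-thirds of splits after filtering. I recommend realigning with Hahella and Zooshikella, running likelihood, parsimony, and Bayesian analyses, and labeling only clades found by all three, preferably across several animals and reefs. Any surviving claim should concern broad host groups.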